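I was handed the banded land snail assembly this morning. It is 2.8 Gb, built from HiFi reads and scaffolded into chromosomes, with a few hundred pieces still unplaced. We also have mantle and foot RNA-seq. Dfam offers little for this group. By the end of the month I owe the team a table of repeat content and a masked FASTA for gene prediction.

Most people would run RepeatModeler and RepeatMasker and copy out the summary. I'll start there, with LTR discovery and whatever Dfam has. But discovery aims at interspersed elements and the built-in tandem search at short units, so long satellites could stay unmasked. The total might look believable with a quarter of the assembly overlooked. Evidence on the usual shortfall is thin, so I have to measure ours.

I'll hardmask interspersed hits in a scratch copy, then give each scaffold to standalone Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. If a maximum period of 2000 covers appreciably more of one chromosome, I'll switch.

Arrays get reported at several periods, so I need merged, zero-based intervals. Their union with RepeatMasker's supplies both deliverables. Its length over assembly length is my total, with extra tandem bases on their own row, and it goes to `bedtools maskfasta -soft` on the original FASTA.

Class shares depend on the pipeline even when interspersed totals match, so I'll add HiTE and give ranges. Last, I'll dot-plot unmasked stretches and confirm that RNA-supported coding exons are largely spared.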